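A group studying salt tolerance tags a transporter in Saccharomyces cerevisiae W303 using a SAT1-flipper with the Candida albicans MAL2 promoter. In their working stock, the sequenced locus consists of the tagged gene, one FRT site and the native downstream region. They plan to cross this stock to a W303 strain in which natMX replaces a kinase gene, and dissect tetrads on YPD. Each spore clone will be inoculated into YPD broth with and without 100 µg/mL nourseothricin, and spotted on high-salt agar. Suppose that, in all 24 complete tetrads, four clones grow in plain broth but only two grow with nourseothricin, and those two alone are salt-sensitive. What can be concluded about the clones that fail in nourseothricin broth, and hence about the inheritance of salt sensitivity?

The sequenced locus contains the tagged gene, one FRT site and native downstream DNA, which is the expected product after the flipper has excised. SAT1 has therefore left that locus. How well the Candida MAL2 promoter works in W303 no longer matters, since the sequence shows that recombination happened.

The excised cassette would have left as a circle, which is normally diluted away during growth. It could conceivably have reintegrated elsewhere, or recombined into the native two-micron plasmid, which has its own FRT sites. Sequencing the transporter locus would miss either event, but the cross would reveal them. A plasmid copy should tend to make all four spores resistant, and an unlinked chromosomal copy segregating alongside natMX should often give three or four resistant spores. Exactly two in all 24 tetrads argues strongly against both, and natMX alone accounts for those two.

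The spores then grow into colonies on YPD and pass into broth. All four grow without the drug, so failure with it is not explained by dead spores or a general growth defect. Poor inoculation would hardly strike exactly two clones per tetrad and always spare the salt-sensitive ones. The failing clones are thus best read as truly drug-sensitive, lacking natMX and carrying the intact kinase gene.

The tagged transporter travels through meiosis unmarked. Unless it is linked to the kinase, it should enter about half of each drug class, so failure in nourseothricin does not reveal whether a clone carries it. On salt, sensitivity follows resistance without exception, leaving no sign that the tag causes or is needed for it.

I conclude with high confidence that the failing clones are the kinase wild-type segregants, and that salt sensitivity segregates two to two with the kinase deletion. The deletion is very probably the cause, although these tetrads cannot exclude a tightly linked mutation.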